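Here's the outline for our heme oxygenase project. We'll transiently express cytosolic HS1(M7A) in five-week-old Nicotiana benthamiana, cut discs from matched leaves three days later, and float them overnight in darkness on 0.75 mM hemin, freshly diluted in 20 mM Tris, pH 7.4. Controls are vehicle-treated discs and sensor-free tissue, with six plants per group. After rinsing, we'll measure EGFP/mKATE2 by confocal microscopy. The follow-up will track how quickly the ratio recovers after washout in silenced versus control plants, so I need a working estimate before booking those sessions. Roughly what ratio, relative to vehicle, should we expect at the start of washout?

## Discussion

Heme binding quenches EGFP and largely spares mKATE2, so my first instinct is that 0.75 mM hemin should lower the ratio substantially. The weaker M7A site ought to leave room for a response, and darkness makes photodamage a small concern. Sensor-free tissue covers autofluorescence, while the ratio corrects for uneven expression. But all of this assumes that the bath concentration says something about the cytosol the next morning.

What will the discs do to the hemin overnight? The cuticle restricts entry mostly to the cut edge, and from there hemin must travel through walls that living cells keep acidifying. Tris at 20 mM may hold the bath near neutrality, but I doubt it holds the interior apoplast there. Hemin aggregates readily and becomes much less soluble as pH falls, so I expect much of it to deposit near the rim. A disc could look well stained while its interior cells receive very little.

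Whatever trickles in then meets binding proteins and many hours of heme turnover. Even successful entry might therefore leave little extra labile heme by imaging time. Damaged edge cells could quench strongly, but they would be a poor basis for recovery kinetics. Deposited hemin could also keep leaching after rinsing, blurring the start of washout.

My working estimate is a ratio of about 1.0 relative to vehicle, plausibly 0.85 to 1.1, in intact interior cells of control plants. That is an inference from the chemistry, and I am moderately confident of a weak or absent response, less so of the range. Experimental results on whether bath hemin shifts the ratio do vary from lab to lab. Silenced plants might retain more heme, but the comparison needs a measurable drop in both groups. I would hold the recovery bookings until one loading pilot, imaged away from the edge at about two hours, six hours and overnight, shows a drop to recover from.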